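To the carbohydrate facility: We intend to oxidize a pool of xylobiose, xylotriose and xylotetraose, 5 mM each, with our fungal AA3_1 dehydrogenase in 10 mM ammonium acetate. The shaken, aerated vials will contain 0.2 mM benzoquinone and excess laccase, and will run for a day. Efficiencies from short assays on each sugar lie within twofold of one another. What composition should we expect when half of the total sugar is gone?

Running out of benzoquinone might seem the obvious risk, but laccase and air will keep regenerating it. The weak point in any forecast is that your numbers describe brief reactions with one substrate, while your question concerns a long reaction with several. Apparent constants belong to the conditions that produced them, and carrying them elsewhere assumes that the enzyme's relative preferences stay put.

On paper, your three sugars should be only modestly separated at the halfway point. We would be prepared for considerably more xylobiose, and less of the other two, than that calculation gives. A harvest planned around it could leave you short of xylobionic acid.

Similar individual efficiencies don't ensure similar consumption from a pool. An AA3_1 enzyme can take xylotriose and xylotetraose several times faster than xylobiose where its constants predict less than double. Nobody knows why, and the evidence is largely semi-quantitative and confined to one enzyme, so we can't promise you that size or even that direction.

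Please send triplicates of the pool and of each sugar separately, all under your conversion conditions. Start near 1 mU of dehydrogenase per micromole of sugar, scaling laccase with it, and withdraw samples at 1, 3, 7 and 24 hours. We'll quantify each sugar and acid chromatographically and check that each pair sums to a constant. From the fractional conversions f, we'll report ln(1 − fA)/ln(1 − fB), the measured selectivity on which to base your forecast.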